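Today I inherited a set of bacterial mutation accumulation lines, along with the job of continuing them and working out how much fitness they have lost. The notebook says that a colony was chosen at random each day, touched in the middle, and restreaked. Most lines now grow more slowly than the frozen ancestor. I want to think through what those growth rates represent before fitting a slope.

These numbers arise from two choices repeated daily: which colony, and which cells within it. Only the first was random. The middle is starved, and continually sampling it yields slower, hardier lines than sampling the rim, so my slope could exaggerate the damage from mutation.

From now on I will lift the whole randomly chosen colony, vortex it smooth in sterile phosphate-buffered saline, and streak that mixture. This cannot undo earlier selection, whose size I do not know. I will report the past transfers as center-picked and check stress survival against the ancestor.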